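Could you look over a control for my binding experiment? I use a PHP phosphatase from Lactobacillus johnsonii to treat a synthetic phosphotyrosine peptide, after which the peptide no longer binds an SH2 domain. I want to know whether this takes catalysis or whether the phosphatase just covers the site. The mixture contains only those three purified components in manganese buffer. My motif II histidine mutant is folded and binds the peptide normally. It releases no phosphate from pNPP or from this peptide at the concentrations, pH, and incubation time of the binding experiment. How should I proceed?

Go ahead and use the histidine mutant as your inactive control.

Such mutants cause trouble when a small substrate stands in for a protein. An enzyme that does nothing to a peptide may still dephosphorylate its partner kinase, making a catalytic effect look noncatalytic. In your mixture, the peptide is the actual substrate, and you have already measured inactivity on it under the relevant conditions. You need neither a kinase assay nor another mutant.

Set up replicate peptide samples with buffer alone, wild type, and mutant, keeping the two enzymes at equal concentrations. Include unphosphorylated peptide to define background. Incubate for your usual time, add the SH2 domain, and measure binding. Subtract the background and divide each result by the corrected buffer-only signal.

If wild type abolishes binding while the mutant leaves it near one, conclude that phosphate removal is responsible. If the mutant also reduces binding, physical occupation of the peptide probably contributes, and you can titrate the mutant to confirm competition. Its normal folding and peptide binding make this a fair comparison.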